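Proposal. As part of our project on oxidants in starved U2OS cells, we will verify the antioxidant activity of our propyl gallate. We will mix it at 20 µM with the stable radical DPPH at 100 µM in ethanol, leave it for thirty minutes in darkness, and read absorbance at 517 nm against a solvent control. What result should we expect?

Review. Expecting an antioxidant to lower a readout can be unsafe, since removing one oxidant may create another that drives it. Propyl gallate increases filopodia in starved U2OS cells, probably by converting their superoxide into the signal H₂O₂. That is why the cellular response is tested with catalase and added peroxide.

Such a reversal needs a supply of peroxide and something that responds to it. Your tube has no cells to release superoxide or to answer a signal, and the absorbance directly reports the radical being quenched. Expect the purple colour to fade and the absorbance to fall below the control. Run the assay as written.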